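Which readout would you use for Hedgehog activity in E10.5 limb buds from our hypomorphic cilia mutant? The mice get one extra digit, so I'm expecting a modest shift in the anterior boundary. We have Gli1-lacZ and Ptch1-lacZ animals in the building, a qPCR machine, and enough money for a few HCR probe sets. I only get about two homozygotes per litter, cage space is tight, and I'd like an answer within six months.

I'd use whole-mount HCR for Ptch1 and Gli1. It shows where the boundary lies and works on the embryos your existing crosses produce. Either lacZ line would cost you cages and two generations, and the usual knock-ins disrupt the gene, so Ptch1-lacZ in particular could modify your phenotype. A hypomorph may not tolerate a change that a normal limb does, so if you use either line later, first compare digit patterns in mutants with and without it.

Add Shh as a third probe to catch an ectopic anterior source. If you can afford a fourth, choose Hoxd13 or Grem1, because cilia mutants can gain digits through reduced Gli3 repressor while Ptch1 and Gli1 stay unchanged or even fall.

Aim for five or six homozygotes with littermate controls matched to within a somite or two, which probably means four or five litters. Fix overnight in 4% PFA at 4°C, genotype the yolk sacs, and bank embryos in methanol at -20°C while you optimise on wild types. Stain both genotypes together, image with identical settings, and measure each domain blind as a fraction of bud width, counting each embryo once. That should take three to four months.

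Collect a few E11.5 embryos too, especially if the extra digit is on the hindlimb, which lags by about half a day. If the boundaries prove too diffuse to score, fall back on qPCR of dissected anterior thirds.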